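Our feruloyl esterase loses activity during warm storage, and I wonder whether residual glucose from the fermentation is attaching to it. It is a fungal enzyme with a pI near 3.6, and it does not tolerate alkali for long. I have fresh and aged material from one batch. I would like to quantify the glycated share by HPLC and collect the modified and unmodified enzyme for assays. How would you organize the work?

I would use a boronate column with less salt than is traditional. Since enzyme and ligand are both negatively charged, 250 mM ammonium acetate plus magnesium sounds helpful. However, it can retain ordinary enzyme, which would both overstate glycation and contaminate your modified fraction.

**Prepare the materials.** Clean up both samples by size exclusion. Your loading solution is only 100 mM ammonium acetate (7.71 g/L), titrated to pH 8.6 with sodium hydroxide. Your eluent also contains 400 mM sorbitol (72.9 g/L).

**Set up the run.** Pump 0.8 mL/min through a 7.5 × 75 mm TSKgel Boronate-5PW held at 40 °C. Allow 6 minutes for loading, 10 for elution, and 5 for a 100 mM acetic acid wash, then equilibrate again.

**Settle the salt before collecting anything.** Test fresh and aged enzyme at concentrations on either side of 100 mM. A fresh-enzyme peak that swells with salt points to nonspecific adsorption. Work downward to minimize it, stopping before repeat injections diverge. Also make sure that exceeding 400 mM sorbitol releases no additional protein.

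**Establish what you separated.** These starting conditions come from just one enzyme on this column, so measure intact masses in both pools. Most +162 Da glucose adducts should be captured. Aged material also binds less at low salt, but move back up only if many adducts pass through. Aging can also produce an unglycated −18 Da form that binds, which subtracting the fresh value cannot fix.

**Calculate the result.** The apparent glycated fraction is B / (B + F), where B and F are the blank-corrected bound and flow-through areas at 280 nm. Quote it for both samples.

**Protect the activity.** Add acetic acid to each fraction as soon as it emerges, and allow for some activity loss. Keep the loading solution alkaline, because binding can disappear below pH 6.5.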